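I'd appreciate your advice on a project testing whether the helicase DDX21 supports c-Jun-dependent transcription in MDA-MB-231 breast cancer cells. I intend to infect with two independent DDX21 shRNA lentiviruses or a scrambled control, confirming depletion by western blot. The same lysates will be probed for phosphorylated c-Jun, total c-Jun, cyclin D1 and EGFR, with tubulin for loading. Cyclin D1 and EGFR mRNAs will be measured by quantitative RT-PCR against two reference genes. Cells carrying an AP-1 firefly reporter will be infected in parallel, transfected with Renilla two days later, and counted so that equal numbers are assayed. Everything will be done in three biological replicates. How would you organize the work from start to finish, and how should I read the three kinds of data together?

Because DDX21 helps process ribosomal RNA, it is fair to ask whether depletion could lower AP-1 output through general nucleolar damage. That would require substantial disruption by harvest, whereas a short, partial knockdown is more likely to slow processing. MDA-MB-231 also carries mutant p53, blunting the main nucleolar stress response. Broad failure should show up as falling total c-Jun and RNA yield, so your measurements can flag it.

Renilla normalization was designed for co-transfected plasmids. Your firefly reporter is already in the cells, so poorer transfection after knockdown could inflate the ratio and hide a decrease. Since you assay equal cell numbers, use firefly per cell as the main readout and inspect Renilla separately.

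Start by titrating the viruses and finding the earliest time of good depletion, probably days three to five. Then infect the blot, RNA and reporter cultures together, keeping density and serum matched. Transfect Renilla on day two and harvest everything around day four. Confirm depletion in the reporter cells too, and check that both reference genes are stable.

Read the results as a chain. Lower phosphorylated relative to total c-Jun, lower reporter activity, and lower cyclin D1 and EGFR mRNA and protein with both hairpins would support your hypothesis. Reduced transcription with unchanged phosphorylation suggests a step downstream of the kinase, while protein loss without mRNA loss suggests translation or turnover. Cyclin D1 alone is weak evidence because it tracks growth. Finish with an shRNA-resistant rescue, reserving any claim of direct action for binding or promoter-occupancy experiments.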